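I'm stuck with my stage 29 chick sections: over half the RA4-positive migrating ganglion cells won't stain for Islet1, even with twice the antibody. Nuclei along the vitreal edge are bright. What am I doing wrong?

Probably nothing. The bright vitreal nuclei show that your Islet1 staining works, and many of those migrating cells probably aren't ganglion cells. RA4 transiently labels precursors of every chick retinal neuron class, and amacrine and horizontal precursors also migrate vitreally, so shape and position won't distinguish them. Some may also be ganglion cells too young to show Islet1.

1. Return to your original dilution, since extra antibody mostly adds background.
2. To check identity, costain RA4 with AP2α for amacrine and some horizontal cells, Prox1 for horizontal cells, or visinin or Otx2 for the photoreceptor lineage. Brn3a confirms ganglion cells, though its absence won't exclude young ones.
3. Check a short confocal stack with DAPI, because an RA4-positive process may have its nucleus outside the section.

For counts, use Islet1-positive, Prox1-negative nuclei across the retinal thickness and score cells with only RA4 separately. The first cholinergic amacrine cells appear around this age and also pass that rule, so exclude choline acetyltransferase-positive cells or cross-check with Brn3a.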